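To find out what certain brain neurons do for sleep, fly researchers activate them through a genetic driver. Sometimes sleep rises and then dips, which looks like one self-correcting process. But the driver also reaches the nerve cord, which probably causes the dip. A tool that groups unlike cells can join their separate actions into one persuasive story. I thought of this on reading your proposal.

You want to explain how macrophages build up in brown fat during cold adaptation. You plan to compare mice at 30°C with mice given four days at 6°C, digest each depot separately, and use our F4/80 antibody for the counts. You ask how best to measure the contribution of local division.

Your story, too, would hang two findings on one tag, and anything else wearing it could supply either. F4/80 is your driver, with rising numbers and rising division as your two phases. Dendritic cells are the likely nerve cord, and you might conclude that macrophages multiply when they mostly arrive.

Cold expands an F4/80+ population of monocyte-derived dendritic cells, and single-cell profiles suggest that proliferation lies chiefly in dendritic cells. That is provisional, so please test it directly.

Give EdU two hours before collection. Set aside eosinophils and monocytes, require both CD64 and MerTK of a macrophage, and find dendritic cells in what remains with CD11c and MHCII. Record each subset's number per depot and labelled fraction. Credit local division only if labelling rises in the macrophages themselves.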